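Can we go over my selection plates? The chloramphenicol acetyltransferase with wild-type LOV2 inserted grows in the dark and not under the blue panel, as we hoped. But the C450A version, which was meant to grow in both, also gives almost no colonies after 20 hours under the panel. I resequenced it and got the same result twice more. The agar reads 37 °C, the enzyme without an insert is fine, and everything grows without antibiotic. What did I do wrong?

Probably nothing. C450A protects against brief handling light, but 20 hours of even modest blue light can flip the switch anyway, which is my best bet. The domain can't form the normal cysteine adduct, but it still binds flavin, and photoreduction to a semiquinone is the likely trigger. The flavin can also generate singlet oxygen that damages the attached enzyme. Your agar reading and controls argue well against heating or general phototoxicity.

Both problems should ease with less light. Spot dilutions of wild-type LOV2, C450A and insert-free strains under full, one-third and one-tenth intensity, plus five seconds on per minute, with a foil-wrapped set. Wild-type AsLOV2 stays switched for roughly a minute after a pulse, so look for a dose that stops it while sparing C450A for the full 20 hours.

Cross that with about 10, 20 and 34 µg/mL chloramphenicol. The insertion may leave so little spare activity that a modest loss prevents growth.

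If you need the mechanism, illuminate cells, lyse them, and assay CAT immediately and after an aerated hour or two in darkness. Recovery points to reversible switching, while lasting loss suggests damage or degradation.

Should no condition separate them, use the insert-free enzyme as your light control and try adding Q513L or the helix-stabilizing pair G528A/N538E to C450A to weaken signaling. Either may still respond, so test it under your panel. Settle the dose before selecting a library, or you may enrich for variants that are simply easy to photodamage.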